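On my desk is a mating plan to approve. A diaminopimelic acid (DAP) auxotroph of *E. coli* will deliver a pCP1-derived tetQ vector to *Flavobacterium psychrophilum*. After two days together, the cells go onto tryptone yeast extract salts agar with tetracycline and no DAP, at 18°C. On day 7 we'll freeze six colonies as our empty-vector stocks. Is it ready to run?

Surviving donors would be most people's worry, but leaving out DAP deals with them.

What bothers me is that the only test of success is that something grows. Unless I know that the plate stays empty when nothing has been delivered, colonies can't tell me that delivery happened.

The cells that could fool me are the recipients, which don't need DAP. If they get through, we could freeze six tubes of the parent strain and use them as vector controls for years.

And they can get through. For reasons still unknown, these tetracycline plates can carry hundreds of recipient colonies by days 6–7 with no plasmid in the donor. So the plan isn't ready.

I'll ask for aac(6′)-aph(2″) in place of the tetQ coding sequence, with selection on 10 µg/mL gentamicin. That gives real transconjugants in 3–4 days without the background. We'll add a matched mating with the plasmid-free donor, look daily, and pick while its plates are bare. Nothing gets frozen until it has been restreaked beside the parent and has yielded plasmid on extraction.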